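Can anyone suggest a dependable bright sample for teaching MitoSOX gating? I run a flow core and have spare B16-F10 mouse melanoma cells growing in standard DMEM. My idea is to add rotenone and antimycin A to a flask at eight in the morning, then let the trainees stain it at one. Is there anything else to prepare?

Prepare glucose-free medium for the treatment. With glucose available, glycolytic cancer cells may stay dim through hours of these inhibitors, even at high doses. Combining inhibitors with glucose withdrawal can give a large shift that neither produces alone.

Rinse twice with warm PBS, then give the inhibitors for 4–6 hours in glucose-free DMEM with glutamine, cystine, and dialyzed serum. Stain without glucose and gate on live cells. Reports are mixed and your mouse line may differ, so rehearse before class with vehicle and inhibitors, each with and without glucose.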